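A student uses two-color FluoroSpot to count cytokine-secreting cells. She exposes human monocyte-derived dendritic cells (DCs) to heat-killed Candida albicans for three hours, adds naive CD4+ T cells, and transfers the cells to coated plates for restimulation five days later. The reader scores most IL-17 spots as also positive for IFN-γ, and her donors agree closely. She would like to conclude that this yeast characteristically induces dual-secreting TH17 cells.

**Question 1. Why is her conclusion premature, despite the agreement?**

Every donor's T cells met DCs that had barely begun responding. After dectin-1 senses yeast, DCs need many hours to activate TGF-β, which limits IFN-γ in TH17 cells. Starting without it probably favors dual secretion, whichever instrument counts the cells. Longer priming can turn that majority into a minority.

**Question 2. Which comparison matters most?**

She should prime the same donors' DCs for 3 h and 48 h, include unstimulated controls, and co-culture 1:1 for five days. For each arm, she should report IL-17 spots per cells plated, and dual spots divided by all IL-17 spots, stating the priming time.

**Question 3. How can she test the explanation?**

Active TGF-β1 at 20 ng/ml should reduce the dual fraction in the 3 h arm, while TGF-β receptor II blocking antibody at 5 µg/ml should raise it in the 48 h arm. Evidence on the best interval is thin, so she should also track active TGF-β over time with reporter cells.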